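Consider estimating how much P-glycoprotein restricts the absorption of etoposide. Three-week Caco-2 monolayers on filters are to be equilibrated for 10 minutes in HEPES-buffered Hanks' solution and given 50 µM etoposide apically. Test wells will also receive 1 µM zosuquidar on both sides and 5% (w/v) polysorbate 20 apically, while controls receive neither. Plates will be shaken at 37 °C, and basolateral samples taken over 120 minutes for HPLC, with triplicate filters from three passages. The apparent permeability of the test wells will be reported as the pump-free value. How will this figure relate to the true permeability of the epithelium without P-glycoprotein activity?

I expect 1 µM zosuquidar to block P-glycoprotein well without harming the monolayer, so my concern is the detergent. Polysorbate 20 at 5% is 50 g/L, or roughly 40 mM, several hundred times its critical micelle concentration. Two hours of shaking at 37 °C with that much surfactant should extract membrane lipids, injure cells and loosen tight junctions. Etoposide crosses intact epithelium slowly, so even modest leakage could rival its true passive flux. The untreated controls would not reveal this.

I also have to consider micelles trapping etoposide and lowering its free concentration. That could offset some leakage, but etoposide is only modestly lipophilic, and losing the barrier can raise flux by an order of magnitude, as a rough estimate. I expect damage to dominate.

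The reported figure will therefore most likely overestimate the true pump-free permeability, possibly severalfold, and exaggerate how much P-glycoprotein restricts absorption. I would omit the polysorbate and compare zosuquidar alone with matched vehicle, checking electrical resistance before and after transport and measuring Lucifer yellow or mannitol flux to confirm that the barrier stays intact.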